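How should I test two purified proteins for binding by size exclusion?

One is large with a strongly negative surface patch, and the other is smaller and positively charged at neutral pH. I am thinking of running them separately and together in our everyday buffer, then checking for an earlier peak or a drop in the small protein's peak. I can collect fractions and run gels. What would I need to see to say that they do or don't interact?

You need to see them elute together, and you shouldn't rule binding out until you have tried almost no salt. Ions weaken charge attraction, so both everyday and moderately reduced salt can miss a complex. Adenovirus C5 hexon with human lactoferrin survives the column at 5 mM NaCl and mostly comes apart at 10 mM. It isn't established that other pairs, resins or pH values behave alike, so make the comparison yourself.

Start by dialyzing both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Watch for hidden ions. At this pH, the HEPES supplies about 7 mM ionic strength, whereas 20 mM phosphate supplies over 40 mM. Letting a 150 mM NaCl stock make up 3% of your sample nearly doubles its NaCl.

Combine the proteins with the smaller one in twofold molar excess, give them five minutes on ice, and inspect for precipitate. Proteins that aggregate without salt aren't suited to this test. Run on Superose 6 Increase in the same buffer, and repeat in your everyday buffer. Inject each protein alone under both conditions.

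Now run SDS-PAGE on the fractions and see whether the small protein has moved into the large one's peak. Drop your idea of scoring a shrinking peak. At low salt, a free basic protein can stay on the resin and give no peak even with no complex present. Look for it in a high-salt wash, and re-equilibrate afterward.

Confirm any low-salt complex without a column, for instance by native mass spectrometry, keeping the ammonium acetate very low too. This shows that the resin didn't create it. It doesn't show specificity or a role in cells, because low salt also allows nonspecific attraction.

Finally, act on the comparison. With co-elution in both buffers, stay with your everyday one. With co-elution in neither, try a solution binding assay before calling it negative. With co-elution only at 5 mM, increase NaCl in small steps and work below the point where the complex fails.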